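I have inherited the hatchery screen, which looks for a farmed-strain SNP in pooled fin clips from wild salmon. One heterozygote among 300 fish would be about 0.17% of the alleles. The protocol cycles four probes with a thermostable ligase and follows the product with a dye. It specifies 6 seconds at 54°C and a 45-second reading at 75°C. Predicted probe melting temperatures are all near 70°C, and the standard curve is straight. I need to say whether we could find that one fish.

My first concern is those 45 seconds. The probes should be melted, but brief pairing probably still lets the ligase join them, and false product then amplifies. Ten surplus seconds might triple my limits without bending the standard curve.

I will therefore find the shortest read our cycler handles reliably, trying 30 and 15 seconds. I will also trim one probe per strand to melt at 65–67°C, leaving its neighbour at 69–70°C and the product at least 10°C higher. Reactions will be assembled on ice.

Each setting needs frequency standards and about 25 samples lacking the farmed allele. I will fit threshold cycle as Ct = a + b × log10(frequency), take the negatives' mean m and standard deviation s, and calculate 10^((m − k × s − a)/b). Using k = 3 gives detection, and k = 10 gives quantification.

The mechanism is inferred and the evidence is narrow, so my own controls must decide. I will promise single-fish sensitivity only if detection falls comfortably below 0.17% and known genomic mixtures read correctly.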